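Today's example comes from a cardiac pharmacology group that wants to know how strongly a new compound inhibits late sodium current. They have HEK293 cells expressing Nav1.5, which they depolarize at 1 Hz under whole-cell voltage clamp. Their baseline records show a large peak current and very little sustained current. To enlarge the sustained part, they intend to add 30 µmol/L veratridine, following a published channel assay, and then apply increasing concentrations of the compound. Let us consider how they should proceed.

Before borrowing a veratridine dose, ask whether your preparation can amplify its effect. An intact, paced ventricular myocyte can. There, a few persistently open channels are thought to lengthen depolarization and raise sodium beat by beat, until sodium/calcium exchange overloads the cell with calcium. In adult mouse cells of that kind, you would start around 20 nmol/L.

This group, however, is using whole-cell voltage clamp. The command sets the length of each depolarization, the pipette supplies the internal sodium, and the readout is the channel current itself. The published micromolar dose suits their purpose, and they should use it.

First, establish a stable seal, compensate series resistance, and record baseline sweeps. Reject cells whose leak or access drifts.

Second, apply veratridine while pulsing until the sustained current levels off. Keep the pulse rate and holding potential constant, because modification depends on channel opening.

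Third, add the compound in increasing concentrations, with veratridine and solvent held constant. At each plateau, average the current over the same window near the end of the pulse.

Fourth, return to veratridine alone and look for recovery. Run vehicle controls for the same duration, so that rundown is not mistaken for inhibition.

Fifth, finish with a saturating concentration of a sodium channel blocker, and subtract the remaining current from all your measurements.

Sixth, calculate inhibition as 1 − (corrected late current with compound)/(corrected late current in veratridine alone). Plot this against concentration and fit a Hill curve to obtain the half-maximal inhibitory concentration.

Finally, measure peak current as well, since a claim of selectivity requires that comparison. Report the veratridine concentration and voltage protocol alongside the potency, because the apparent strength of a blocker can depend on both.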